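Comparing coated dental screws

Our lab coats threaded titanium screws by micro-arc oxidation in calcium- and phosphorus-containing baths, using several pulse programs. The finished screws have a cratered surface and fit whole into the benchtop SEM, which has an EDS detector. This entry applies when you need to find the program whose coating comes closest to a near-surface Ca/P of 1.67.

Readings from whole screws can favor the wrong program, because rough coatings may read up to about 0.5 above their sectioned Ca/P, by differing amounts.

1. Record diffraction and intact-surface spectra first, since wet polishing may remove soluble calcium.
2. Cut perpendicular to the coating, mount in conductive resin, and polish to colloidal silica. This matters most, as it provides flat geometry and a choice of depth.
3. Inspect the edge, because chipping removes the material you need.
4. Run at least three separate metal-to-resin line scans at 12 kV, since points within one scan overlap.
5. Average the coating's outermost 2 µm, avoiding voids, resin and the titania-rich layer, to isolate the outer material. Use 0.5 µm for coatings about 1 µm thick, accepting some mixing.
6. Divide mean calcium by mean phosphorus atomic percent per scan. Report each program's mean, spread and intact-surface value so that readers can judge the differences.
7. Compare the ranking with diffraction, because the procedure is only lightly validated and mixtures can also give 1.67.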